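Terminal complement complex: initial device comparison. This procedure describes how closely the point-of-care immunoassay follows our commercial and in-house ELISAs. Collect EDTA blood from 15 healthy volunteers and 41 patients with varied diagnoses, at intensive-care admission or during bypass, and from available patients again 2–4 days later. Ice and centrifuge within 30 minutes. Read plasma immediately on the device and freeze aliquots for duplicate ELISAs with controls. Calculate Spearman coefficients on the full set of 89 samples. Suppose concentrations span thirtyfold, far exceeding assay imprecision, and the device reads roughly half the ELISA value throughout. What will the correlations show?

If these coefficients turned out to mislead despite good duplicates and controls, I would look first at the pooling, which no assay control can see. Your 89 samples come from 56 people, so 33 are repeats. For those to manufacture a correlation, a few individuals would have to dominate the data, or some persistent patient characteristic would have to drive both assays independently of the complex. But nobody contributes more than two points, and each point compares methods on the same plasma across a thirtyfold range. Dependence will make naive confidence intervals somewhat too narrow, while probably moving the coefficient very little. Resampling by person takes care of the intervals.

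The other step that the controls cannot see is that the device receives fresh plasma while the ELISAs receive thawed plasma. Complement activation during storage or thawing could raise only the ELISA values. To spoil the correlation, that rise would have to be large and erratic enough to reorder samples that differ severalfold. With EDTA, ice, prompt separation and a single cold thaw after deep freezing, this is unlikely, and the steady ratio you describe argues against it.

You should therefore see strong positive Spearman correlations with both ELISAs, roughly 0.9 or higher, with most rank swaps among similar values such as those of the healthy volunteers. Halving every result leaves the ranks unchanged, so the coefficients will neither suffer from the twofold difference nor reveal it. Report that bias separately with a ratio Bland–Altman plot or a regression slope, which should be near 0.5. It most likely reflects calibration, and means that the device tracks the ELISAs well but needs a conversion or its own reference range.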